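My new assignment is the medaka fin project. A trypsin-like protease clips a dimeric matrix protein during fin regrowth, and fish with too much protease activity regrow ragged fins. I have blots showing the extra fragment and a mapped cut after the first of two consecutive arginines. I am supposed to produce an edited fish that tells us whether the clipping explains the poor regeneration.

Most people would turn both arginines into alanines so that the enzyme cannot shift over. That might add little protection and give me null-like fish, however normal the protein's level, position and dimerization appear. I'll change only the first arginine, to glutamine, and reconsider if fins still show substantial clipping.

With so little precedent, the fish must decide. I'll score survival, fin histology and regrowth in otherwise normal homozygotes beside wild types and knockouts of each gene. Mirroring the matrix protein knockout rules my allele out, while mirroring the protease knockout suggests that fins need some clipping.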